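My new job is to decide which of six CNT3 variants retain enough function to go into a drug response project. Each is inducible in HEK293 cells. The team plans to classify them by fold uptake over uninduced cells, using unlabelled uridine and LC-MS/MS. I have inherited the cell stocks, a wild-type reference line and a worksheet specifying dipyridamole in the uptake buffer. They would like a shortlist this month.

Ordinarily I would block ENT1 and ENT2 with dipyridamole, but that can inflate uridine controls and make working variants look weak. The cells' own uridine may get trapped, though this is unproven.

Using wild type, I will first compare no inhibitor, 50 nM nitrobenzylthioinosine and 5 µM dipyridamole, each with substrate-free blanks to reveal retention. I will take the best unsubtracted induced/uninduced ratio, probably with nitrobenzylthioinosine. To quantify each variant, I will use (induced rate − uninduced rate)/substrate concentration during linear uptake. The drug will need its own inhibitor comparison.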